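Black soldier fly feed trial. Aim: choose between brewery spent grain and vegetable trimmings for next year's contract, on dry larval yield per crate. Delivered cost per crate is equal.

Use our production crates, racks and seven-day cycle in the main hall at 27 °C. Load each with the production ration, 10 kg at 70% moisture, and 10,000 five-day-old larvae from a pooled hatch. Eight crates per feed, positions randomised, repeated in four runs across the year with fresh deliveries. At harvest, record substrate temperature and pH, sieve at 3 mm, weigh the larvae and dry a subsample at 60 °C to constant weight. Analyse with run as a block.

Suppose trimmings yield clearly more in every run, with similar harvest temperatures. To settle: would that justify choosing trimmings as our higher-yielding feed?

Since the contract turns on what a crate produces in our hall, we should ask whether anything could favour trimmings in the trial and then disappear in production. Heat is the obvious candidate. Ten thousand larvae and their microbes can warm a crate well above room temperature, and similar readings at harvest do not exclude an earlier peak in the spent grain. But we are using production crates, racks, density and ration, so any overheating would happen next year too. It belongs in the comparison.

The same reasoning covers the seven-day cycle. Larvae on fibrous grain might catch up if given longer, but seven days is what we run. Water is unlikely to mislead us either, because both rations start at 70% moisture, giving 3 kg of dry matter each, and we dry the larvae to constant weight. Plumper, wetter larvae therefore earn no advantage.

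The sieve deserves a closer look. Small larvae could pass through 3 mm, and wet residue could stay behind with the harvest. However, twelve-day-old larvae that have grown reasonably should mostly be retained, and those too small to recover add little usable yield. We are weighing larvae, and the odd adhering scrap is unlikely to create a clear gap in every run, especially as grain husks could add weight on the other side.

Could we simply have had lucky deliveries? Trimmings vary with season, but four runs across the year with fresh material sample that variation, and trimmings win each time. The pooled hatch and randomised positions take care of larval quality and warm spots on the racks. Equal delivered cost means that price does not reverse the ranking.

Yes, that result would justify choosing trimmings, and I would go ahead as planned. I am fairly confident that the risk of picking the wrong feed is low for these suppliers and this production routine, even though the trial would not tell us why trimmings give the higher yield.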